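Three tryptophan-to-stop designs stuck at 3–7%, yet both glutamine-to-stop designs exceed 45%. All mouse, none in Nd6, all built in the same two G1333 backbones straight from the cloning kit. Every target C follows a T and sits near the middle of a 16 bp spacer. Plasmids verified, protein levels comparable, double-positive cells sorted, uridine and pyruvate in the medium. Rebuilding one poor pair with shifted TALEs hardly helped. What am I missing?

Your DddA halves are most likely the wrong way round for the tryptophan targets. Outside Nd6, glutamine-to-stop edits a C on the coding (light) strand, whereas tryptophan-to-stop changes a coding G, so the edited C is on the heavy strand. G1333 pairs usually edit a central C best when the C-terminal half is on the TALE recognizing the opposite strand, probably because of how the reassembled enzyme faces the helix. If your backbones fix G1333-C on the heavy-strand TALE, all five designs share a bias that suits only the glutamine targets, and shifting the TALEs wouldn't reverse it.

Check your maps, then take one or two poor pairs and exchange the halves, keeping the binding sites unchanged. You want G1333-C on the light-strand TALE and G1333-N on the heavy-strand TALE. Leave the glutamine designs as they are. The gain varies by site, so run the original and swapped versions beside a glutamine control, sort as before, and sequence at about days 3 and 7. Your existing reads may already offer a clue: efficient editing of light-strand TC bystanders in the tryptophan spacers would show that those pairs bind and are active.

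If swapping doesn't help, try G1397 in both orientations, placing the C roughly 4–7 bases from the 3′ end of the spacer on its own strand. After that, try DddA6 or a second transfection, checking off-targets as activity rises.

Selection against the knockouts is less likely, since your glutamine stops persist in the same medium. I'd pursue it only if editing starts high and then falls.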